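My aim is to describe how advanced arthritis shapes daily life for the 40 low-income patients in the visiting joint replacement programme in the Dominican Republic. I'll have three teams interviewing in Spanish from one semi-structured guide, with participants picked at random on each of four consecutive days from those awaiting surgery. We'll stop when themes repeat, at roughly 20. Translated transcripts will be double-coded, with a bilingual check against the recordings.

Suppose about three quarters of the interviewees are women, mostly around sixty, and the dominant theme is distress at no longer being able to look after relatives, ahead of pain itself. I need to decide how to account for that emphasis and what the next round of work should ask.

I should read the emphasis as loss of a valued role: for these patients, arthritis hurts most through what it stops them doing for others. The next round should ask how that loss happens, who takes over the work, and what patients hope to resume after surgery.

Many women around sixty run households and look after grandchildren, spouses or parents. Cooking, cleaning and lifting a child all depend on hips and knees. With little money to buy help, losing those abilities can keep a daughter from paid work and turn the family's carer into its dependant. Years of pain may also have come to seem ordinary, so its second place in the interviews does not mean it is mild.

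Could the preponderance of women mean that my sample has skewed the theme? It would if women had been much more likely to be interviewed, but I am drawing about half the programme at random, and advanced knee arthritis is commoner in women. The mix probably reflects the group I set out to describe, and I can give the programme's own figures alongside it. The shared guide, double coding and bilingual check also make an interviewer or translation quirk an unlikely source of so dominant a theme. I will report it as a finding about these patients, noting that roughly five men are too few for a firm comparison by sex.

In the next round I will ask whom each person used to look after, which tasks went first, and whether pain, stiffness or fear of falling stopped them. I will ask what the change has cost the household and how it feels to receive care. I will seek out more men and people without dependants, to see whether earning or independence plays the same part. Follow-up after surgery should ask which roles were actually regained.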